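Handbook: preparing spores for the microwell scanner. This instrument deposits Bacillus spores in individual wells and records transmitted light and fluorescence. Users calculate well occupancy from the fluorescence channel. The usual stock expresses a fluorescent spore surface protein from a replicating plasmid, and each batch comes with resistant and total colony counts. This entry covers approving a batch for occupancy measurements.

Most people would first check resistance, but even 99% retention can accompany many dark spores, whose wells will look empty.

1. Use a single-copy chromosomal fusion, because it typically labels over 90% of spores.
2. Adjust exposure against untagged spores, because integrated fusions are dimmer.
3. Identify a few hundred spores by transmitted light and record the fluorescent fraction, because resistance does not test expression or assembly.
4. Repeat for every batch and divide fluorescent counts by that fraction, because labeling remains incomplete and the supporting evidence covers only one species' exosporium proteins.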